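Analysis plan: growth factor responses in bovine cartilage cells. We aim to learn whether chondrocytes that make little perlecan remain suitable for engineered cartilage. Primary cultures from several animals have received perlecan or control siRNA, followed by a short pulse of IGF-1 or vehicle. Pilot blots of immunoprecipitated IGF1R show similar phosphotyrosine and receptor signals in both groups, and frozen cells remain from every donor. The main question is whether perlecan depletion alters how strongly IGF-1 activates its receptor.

Rationale. Depleting a matrix protein may change the share of IGF1R exposed to ligand while leaving its total intact. Whole-cell ratios could then conceal altered activation, so every run will include a surface measurement.

Measurements. Unstimulated sister wells will be labeled with membrane-impermeable biotin, quenched, lysed and subjected to streptavidin capture. We avoid stimulated wells because IGF-1 can drive internalization. S is captured IGF1R divided by captured transferrin receptor. T is loading-normalized input IGF1R. R is phosphotyrosine divided by precipitated IGF1R, minus the vehicle value.

Outcomes. Each quantity will be scaled to the same donor's control. Activation per surface receptor, R × T/S, will be calculated per donor before averaging and presented beside R and S.

Quality criteria. Capture must require biotin and exclude cytosolic proteins, and surface transferrin receptor must be stable between groups.

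Interpretation. The index assumes that phosphorylation scales with the starting surface pool. Its support comes from one other receptor in culture, so we presume no direction of change. We will assess suitability separately through proteoglycan synthesis, which the index need not predict.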